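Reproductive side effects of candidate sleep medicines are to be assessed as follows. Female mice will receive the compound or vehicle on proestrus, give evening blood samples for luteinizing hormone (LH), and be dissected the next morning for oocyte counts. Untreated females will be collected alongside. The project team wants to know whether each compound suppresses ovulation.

1. Check that untreated females have ampullary oocytes, to confirm the collection time.
2. Open the full oviduct whenever its ampulla is unswollen or empty. Stressed mice with flat LH occasionally carry oocytes lower down, where ampullary counts miss them. The evidence is sparse, and whether your compound does likewise needs checking.
3. Tabulate lower oocytes separately with timing unconfirmed, since location cannot date ovulation.
4. Call ovulation undetected by collection only after both oviducts prove empty along their entire length.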